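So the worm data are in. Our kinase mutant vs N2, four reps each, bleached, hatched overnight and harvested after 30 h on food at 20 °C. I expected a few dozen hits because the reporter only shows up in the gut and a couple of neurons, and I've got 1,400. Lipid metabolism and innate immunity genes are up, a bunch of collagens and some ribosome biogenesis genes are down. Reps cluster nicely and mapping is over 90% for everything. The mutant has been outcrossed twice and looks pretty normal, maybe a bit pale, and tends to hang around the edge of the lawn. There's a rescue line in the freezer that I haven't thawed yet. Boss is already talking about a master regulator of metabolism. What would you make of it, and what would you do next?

My best bet is that the mutant is slightly delayed. At 30 h, around L3, collagens oscillate so strongly that a couple of hours can produce this many hits. Pallor, lawn edging and the lipid and immunity genes also suggest reduced feeding or food avoidance, possibly a real kinase phenotype. Background mutations come third, with only two outcrosses. It's too early to claim a master regulator.

Thaw the rescue today. Meanwhile, estimate each sample's age from your data with RAPToR and see how much of the difference development predicts. Then time the L4 moult, count pumping and try plates spread completely with bacteria.

Repeat with N2, mutant and rescue matched by vulval morphology, starting with qPCR. Changes that survive staging and are rescued are worth pursuing. If rescue fails, outcross further or test a second allele.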